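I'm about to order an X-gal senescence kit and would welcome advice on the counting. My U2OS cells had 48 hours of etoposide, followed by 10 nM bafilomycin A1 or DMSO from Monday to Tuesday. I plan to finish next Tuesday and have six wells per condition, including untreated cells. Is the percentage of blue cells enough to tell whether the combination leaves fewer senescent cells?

No. Even a week after bafilomycin, cells that otherwise look senescent may barely stain, so blue must not be a requirement. Give three wells per condition EdU for the final 24 hours, then score large, p21-positive, EdU-negative cells against untreated thresholds. Harvest the other three, count them, and measure the fraction above 4C with propidium iodide and RNase. Compare numbers per well alongside percentages, relying on imaging if polyploidy is rare. The interference is known mainly from colon cancer cells, so stain a few spare cells separately. If only X-gal collapses after bafilomycin, suspect the assay.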